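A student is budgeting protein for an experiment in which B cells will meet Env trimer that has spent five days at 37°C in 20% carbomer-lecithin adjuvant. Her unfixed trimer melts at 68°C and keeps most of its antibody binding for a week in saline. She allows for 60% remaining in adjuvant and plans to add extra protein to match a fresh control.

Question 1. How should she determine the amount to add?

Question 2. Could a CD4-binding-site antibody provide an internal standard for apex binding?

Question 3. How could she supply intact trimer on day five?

Answer 1. Measure retention in the actual formulation before calculating any top-up. Carbomer-lecithin can leave even thermostable unfixed Env with no detectable binding by day three, so discounting saline stability is unsafe. Sample at 0, 2, 6, 12, 24, 48 and 72 hours, plus day five. Calculate 100 × response / untreated starting response within the linear range. If the signal reaches background, no dose correction can be calculated.

Answer 2. No. Apex and CD4-binding-site signals can fall together, so their ratio may look steady while the antigen disappears. Compare each with its own starting value and run native gels alongside.

Answer 3. She could switch to saponin complexes, expecting about half the binding after a week. Alternatively, she could fix 0.5 mg/mL trimer with 5 mM glutaraldehyde for five minutes at room temperature, quench with 50 mM glycine at pH 7.5, remove open forms by antibody affinity and repurify by size exclusion. Fixation can reduce apex binding, and the evidence covers few trimers, so she should titrate the fixative and repeat the time course.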